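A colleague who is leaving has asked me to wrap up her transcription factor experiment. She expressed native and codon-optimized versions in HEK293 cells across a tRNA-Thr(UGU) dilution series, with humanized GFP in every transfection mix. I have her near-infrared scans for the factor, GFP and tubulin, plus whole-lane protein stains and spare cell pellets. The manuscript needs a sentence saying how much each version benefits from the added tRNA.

The sentence depends mostly on what I divide by. GFP is tempting because it has almost none of the codon assigned to this tRNA. Yet threonine tRNAs can all be scarce in HEK293 cells, and supplying this one can raise optimized GFP as well. Were the optimized factor and GFP both to triple, their ratio would stay level, and I would wrongly write that recoding abolished the response.

First, I need a baseline independent of the transfected genes. I will use the whole-lane stain, or tubulin if it holds steady against that stain.

Second, I will divide every factor band by its loading signal, then by the corresponding value for that same version without added tRNA. GFP gets identical treatment as a third outcome. Unless it stays level across doses, factor/GFP can be described only as responsiveness relative to GFP.

Third, I will average separate transfections, adding repeats if necessary, because loading corrections leave delivery differences untouched. Any suspicion of systematically uneven delivery calls for a plasmid uptake measurement.

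Fourth, I will consult tRNA abundance measurements for our stock instead of gene copy numbers, and count all four threonine codons in all three coding regions. None can be declared unresponsive in advance.

Fifth, I will fill any gaps in her controls. I need the dilution series with GFP but no factor, in case the factor alters reporter expression. I also need unrelated tRNAs, introduced singly to avoid competition between their genes.

Sixth, the pellets can provide factor and GFP mRNA levels against an endogenous reference. Dividing protein fold change by mRNA fold change will show the gain per transcript. Optimized versions may accumulate more message too, and polysome gradients would help support a translational explanation.

I will then report each version's response beside GFP's. There is little basis for extending this to other tRNAs or cells without testing them.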